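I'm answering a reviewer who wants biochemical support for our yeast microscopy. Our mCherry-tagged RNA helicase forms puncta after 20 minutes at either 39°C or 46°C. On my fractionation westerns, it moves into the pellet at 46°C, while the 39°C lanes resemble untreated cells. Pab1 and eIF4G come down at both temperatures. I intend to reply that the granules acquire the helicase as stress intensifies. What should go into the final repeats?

The essential addition is a set of cells crosslinked before you break them. Your puncta suggest that the helicase already assembles at 39°C, and those assemblies may simply fall apart in lysate. Pab1 and eIF4G demonstrate only their own retention.

At the end of treatment, take a microscopy aliquot and split each flask, untreated cells included. Keep one half native. Bring the other to 1% formaldehyde, chill it in ice water for an hour, and stop the reaction with 0.1 M glycine. Wash, then run your usual cold fractionation. Undo the crosslinks with 20 minutes at 95°C in sample buffer.

For each preparation, divide the heated pellet-to-supernatant ratio by the corresponding untreated ratio. If the 39°C value reproducibly exceeds one only with fixation, tell the reviewer that the temperatures probably differ in how stably they hold the helicase.

This remedy has little validation and can trap unrelated proteins. Probe for Pyk1, and if it pellets, fix less and look for unbroken cells. Finally, test marker colocalization at both temperatures before calling the puncta stress granules.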